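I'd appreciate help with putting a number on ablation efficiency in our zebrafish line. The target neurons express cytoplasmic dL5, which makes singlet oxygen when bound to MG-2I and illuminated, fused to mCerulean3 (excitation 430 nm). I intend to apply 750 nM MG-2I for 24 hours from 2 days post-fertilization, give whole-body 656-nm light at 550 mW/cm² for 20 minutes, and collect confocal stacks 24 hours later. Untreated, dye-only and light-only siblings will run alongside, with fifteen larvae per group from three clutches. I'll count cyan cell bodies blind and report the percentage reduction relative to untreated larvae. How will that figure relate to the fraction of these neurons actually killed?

We are counting cyan cell bodies, so let's ask whether a living neuron could vanish from the count or a dead one stay in it.

First we have bleaching. Our dose is 660 J/cm², but mCerulean3 essentially doesn't absorb at 656 nm, and the light-only siblings check that. Singlet oxygen from the attached dL5 could still damage it, which those controls wouldn't reveal. However, the chromophore is sheltered within its protein barrel, and survivors have 24 hours to make more. To inflate our figure substantially, many neurons would have to endure enough oxidation to erase nearly all their fluorescence, survive it, and remain undetectable a day later. Dim survivors are more plausible than invisible ones, so we should count faint, intact somata too.

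Going the other way, we might count corpses. Acute oxidative killing generally causes swelling, rupture or fragmentation within hours, so by 24 hours most dead neurons should no longer resemble intact cell bodies. Excluding puncta and shrunken remnants leaves only a modest undercount of killing from cells still dying.

So we should expect the percentage reduction to be a good approximation of the fraction killed, provided the dye-only and light-only counts match untreated siblings as expected. We can report it as 100 × (1 − mean treated count/mean untreated count), using the same anatomical volume and imaging settings, and describe it as ablation efficiency at 24 hours.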